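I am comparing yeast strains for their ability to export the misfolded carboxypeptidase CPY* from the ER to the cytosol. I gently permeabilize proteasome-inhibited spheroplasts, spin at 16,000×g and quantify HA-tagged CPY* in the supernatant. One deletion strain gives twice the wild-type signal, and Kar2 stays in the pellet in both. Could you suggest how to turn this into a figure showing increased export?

First establish that the extra CPY* is free. Transport vesicles remain in that supernatant, and Kar2 can miss them, so each signal is only an upper bound on extracted free protein. Recentrifuge at 100,000×g for 30 minutes at 4°C and confirm that a vesicle marker such as Erv25 is removed. Treat both supernatants with trypsin, with and without Triton X-100; enclosed CPY* is digested only with detergent. For each strain, plot final supernatant / (final supernatant + both pellets), corrected for cell equivalents. The difference may survive or vanish.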